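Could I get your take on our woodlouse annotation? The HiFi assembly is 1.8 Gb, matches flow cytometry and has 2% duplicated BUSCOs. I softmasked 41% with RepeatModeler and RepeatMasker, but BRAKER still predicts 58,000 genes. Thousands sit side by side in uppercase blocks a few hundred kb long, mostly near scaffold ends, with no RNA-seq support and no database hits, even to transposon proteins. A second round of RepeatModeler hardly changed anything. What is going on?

My best bet is unmasked satellite DNA. RepeatModeler and RepeatMasker often miss long tandem arrays, and BRAKER can turn their repeated open reading frames into rows of genes. Your assembly size and BUSCOs argue against retained haplotigs.

Dot-plot a few blocks against themselves, looking for closely spaced parallel diagonals. Then run Tandem Repeats Finder with a maximum period of 2000 on an assembly copy with interspersed repeats hardmasked. Merge the hits, add them to your existing softmask with bedtools maskfasta -soft, and rerun BRAKER once you've checked that RNA-supported coding exons are largely spared. For longer units, extract one and add it to your RepeatMasker library. Recalculate your 41% from the combined mask too.

If the blocks aren't tandem, cluster their proteins. A few near-identical families would suggest other missed repeats to add to the library.

As a fallback, drop models lacking expression, homology and domains, checking that protein BUSCO completeness holds.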